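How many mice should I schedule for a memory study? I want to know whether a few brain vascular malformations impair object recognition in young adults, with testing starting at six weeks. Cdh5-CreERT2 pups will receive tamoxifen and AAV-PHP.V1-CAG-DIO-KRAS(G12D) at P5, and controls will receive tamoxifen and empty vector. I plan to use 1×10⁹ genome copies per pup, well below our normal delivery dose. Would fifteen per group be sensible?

Your 1×10⁹ genome copies will give dozens of lesions and early deaths, so whatever the group size, you would be testing heavily affected survivors. Just 3×10⁷ gives about two lesions in mice that reach adulthood. My own suspicion is that newborn endothelium is particularly vulnerable to mutant KRAS. Check your lot in one or two litters, recording deaths and counting lesions throughout the brain at P42. Adjust roughly threefold until most survive with one to three. Run that pilot at 3×10⁷ now, and fix your group size afterwards.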